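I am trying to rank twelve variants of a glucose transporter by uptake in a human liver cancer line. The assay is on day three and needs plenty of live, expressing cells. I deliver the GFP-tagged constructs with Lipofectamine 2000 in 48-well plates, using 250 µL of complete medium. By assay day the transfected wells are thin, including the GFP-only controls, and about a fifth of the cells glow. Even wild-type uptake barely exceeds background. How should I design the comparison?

Increase the number of living, expressing cells before you compare variants. Extra replicates would only measure the same weak signal more precisely. Since GFP alone also thins the wells, the delivery itself is a likely cause. Lipofection can drive extensive caspase-dependent apoptosis in complete medium, and suppressing it can give you both fuller wells and a higher percentage of expressers.

**Protect the cells first.** Dissolve the pan-caspase inhibitor Q-VD-OPh to 50 mM in DMSO. Dilute it 1:500 in complete medium, for example 10 µL in 5 mL, to obtain 100 µM with 0.2% DMSO. Put 250 µL on each well, and add the complexes 20 minutes later without changing the medium. Keep the compound on the cells for the next 48 hours, replenishing it if you feed them. Then wash twice and use normal medium until day three. The benefit can persist for a couple of days after removal.

**Confirm that it helps your line.** Experience with this approach covers very few cell lines. Using the wild-type construct, set up three wells each at 0, 10, 30 and 100 µM, all with the same DMSO, and three untransfected wells. At 48 hours, before any washing, harvest the floaters together with the monolayer. Read GFP and an exclusion dye, and multiply the total count by the live fraction and by the GFP-positive share of live cells. Adopt the smallest dose that achieves the whole benefit. Less cleaved PARP on a blot will show that you have suppressed apoptosis. If PARP cleavage falls but cells still die, suspect a caspase-independent route and reduce the amount of complex.

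**Then rank the variants.** Treat every construct and the GFP-only control identically. Normalize uptake to viable cell number, subtract the control, and account for each variant's expression. Surviving cells may still be stressed, and stress signaling can alter glucose uptake, so confirm important differences in stable lines.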